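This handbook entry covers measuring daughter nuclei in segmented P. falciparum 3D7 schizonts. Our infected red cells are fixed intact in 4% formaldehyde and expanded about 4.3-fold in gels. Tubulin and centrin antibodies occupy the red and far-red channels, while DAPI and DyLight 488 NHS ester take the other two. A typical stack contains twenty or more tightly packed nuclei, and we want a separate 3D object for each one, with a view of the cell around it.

The NHS image arises from dye reacting with amines, and its pattern depends on the diluent. Plain PBS highlights protein-dense organelles, leaving boundaries indistinct.

1. Dilute the ester to 10 µg/mL in 3% BSA/PBS, because this outlines red cell, parasite and nuclear membranes. BSA blocking alone is insufficient.
2. Subtract the NHS channel from DAPI before thresholding, because the nuclear rims help separate neighbours.
3. Compare both diluents on pieces of one gel first, because evidence is limited. Look for clear rims and uneroded nuclear interiors.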